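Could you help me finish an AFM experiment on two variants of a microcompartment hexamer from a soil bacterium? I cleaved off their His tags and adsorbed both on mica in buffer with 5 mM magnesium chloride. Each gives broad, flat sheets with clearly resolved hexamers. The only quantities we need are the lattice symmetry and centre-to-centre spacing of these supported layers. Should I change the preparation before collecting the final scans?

Images like yours arise when hexamers adhere directly to negatively charged mica, helped by magnesium, and pack edge to edge. That close contact can flatten a sheet that would otherwise bend. When three-dimensional shape is the question, it is therefore better to keep the His tag as a flexible tether and image near pH 6.5 without divalent cations.

You need only the packing of the supported layers, however, so keep your preparation. Firm adsorption helps you resolve hexamers, whereas curved, tethered patches might blur them.

Calibrate the scanner laterally, let drift settle, and image both variants in the same buffer at low force. Choose regions within single lattice domains and calculate their Fourier transforms. Read the symmetry from the spot pattern. For a hexagonal lattice, convert the first-order row spacing d to centre-to-centre spacing with a = 2d/√3. Compare upward and downward scans to detect drift, and repeat on independent depositions to estimate uncertainty. Report the values along with the substrate and buffer.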